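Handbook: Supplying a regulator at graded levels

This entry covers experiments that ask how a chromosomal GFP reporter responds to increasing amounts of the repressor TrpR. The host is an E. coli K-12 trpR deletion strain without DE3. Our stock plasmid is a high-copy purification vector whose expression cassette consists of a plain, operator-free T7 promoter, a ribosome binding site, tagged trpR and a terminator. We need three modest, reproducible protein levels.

1. Read the plasmid map. High-copy T7lac vectors can give modest, IPTG-adjustable expression without T7 polymerase, so they deserve a titration before any recloning. This plasmid has no lac operator, which leaves IPTG nothing to control.
2. Subclone trpR under an inducible promoter that the host recognizes, as usual. Any leak from the stock vector would not provide three adjustable levels.
3. Titrate that promoter's inducer and immunoblot, because dose alone does not tell you abundance.
4. Measure GFP at three suitable doses, with empty-vector controls to reveal effects of the inducer.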